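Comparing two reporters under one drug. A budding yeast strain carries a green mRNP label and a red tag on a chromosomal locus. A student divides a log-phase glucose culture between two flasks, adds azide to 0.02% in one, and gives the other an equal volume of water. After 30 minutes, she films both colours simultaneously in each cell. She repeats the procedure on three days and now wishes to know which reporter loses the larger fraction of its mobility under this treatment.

The ordinary paired comparison answers her question. Azide results become hard to compare when samples receive the drug by different routes. Adding it to a growing culture slows particles considerably more than supplying it in glucose medium after a sugar-free wash, possibly because the cytosol acidifies further. A difference in handling can then pass for a difference between reporters.

Here, both reporters were filmed in the same cells. They shared one delivery, one exposure time and one cell history, so handling cannot account for a difference between them. No additional wash series is needed.

For each colour and flask, calculate the ensemble mean square displacement and take its slope over the first ten lags as the effective diffusion coefficient, K. Compute the fractional slowing, 1 − K(treated)/K(untreated), using that colour's own control. Subtract one reporter's slowing from the other's within each day, and report the mean difference with its uncertainty, treating days as the replicates. The result describes how these two reporters respond to directly added azide, which is what she asked.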